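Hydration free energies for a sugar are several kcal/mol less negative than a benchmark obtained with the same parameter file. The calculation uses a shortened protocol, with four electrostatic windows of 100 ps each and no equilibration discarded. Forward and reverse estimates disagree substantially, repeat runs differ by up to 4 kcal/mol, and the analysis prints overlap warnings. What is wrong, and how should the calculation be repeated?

The calculation is almost certainly unconverged. Four electrostatic windows give poor overlap for such a polar solute, while 100 ps without equilibration leaves the result dependent on the starting conformation and water arrangement. The parameters need no adjustment on this evidence.

Equilibrate the solvated sugar for 2 ns at the benchmark temperature and pressure. Remove electrostatics over 11 to 15 windows, then van der Waals interactions over 12 to 16 soft-core windows. Run 3 to 5 ns each, discard at least the first 0.5 ns, and analyze decorrelated samples with BAR or MBAR. Use three independent repeats with different starting hydroxymethyl rotamers. If a gas-phase leg is required, sample it equally carefully, because internal hydrogen bonds can trap conformations.

A short pilot will show where extra windows are needed. Aim for neighboring overlap matrix elements above 0.03, with repeats and forward and reverse estimates agreeing within about 0.5 kcal/mol. Poor overlap calls for more windows, whereas drift despite good overlap calls for longer runs or Hamiltonian replica exchange.

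If a reproducible offset remains, compare the anomer, water model, cutoffs, dispersion correction and standard state with the benchmark, and confirm that any intramolecular interactions switched off in solution were accounted for in the gas phase.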